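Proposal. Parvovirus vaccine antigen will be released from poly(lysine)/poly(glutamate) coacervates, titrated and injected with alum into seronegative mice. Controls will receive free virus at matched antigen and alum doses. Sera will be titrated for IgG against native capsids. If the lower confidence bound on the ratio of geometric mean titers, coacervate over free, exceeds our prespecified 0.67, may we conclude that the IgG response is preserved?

Review. Earlier exposure could inflate both groups' titers, but these mice start seronegative. More relevant is that the storage carrier accompanies its cargo into the animal. Such residues can impair one function while sparing another, which misleads whenever the spared function is used to vouch for the impaired one. With these coacervates, fully infectious virus can be expected to raise less IgG than free virus, possibly because polypeptides mask epitopes or compete for alum.

Your claim, however, rests on IgG itself, measured against the right comparator with a margin fixed beforehand. Any interference is already counted in that ratio. You may well miss the margin, but if you clear it, the ordinary reading holds. Proceed as written, report the ratio with its interval, and conclude that this formulation preserves the IgG response within the stated margin.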